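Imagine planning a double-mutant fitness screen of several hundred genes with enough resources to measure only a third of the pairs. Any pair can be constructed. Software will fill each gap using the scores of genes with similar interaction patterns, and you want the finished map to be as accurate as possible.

1. Why might the usual random scattering fall short?

Judging similarity requires shared measured partners. With N genes at coverage f, these average Nf², only N/9 here, which probably makes matches unreliable.

2. What should you do at half coverage or less?

Cross about N(1 − √(1 − f)) randomly selected genes against every gene. The same budget now provides roughly 0.18N shared partners.

3. Is improvement guaranteed?

No, findings vary between labs. Repeatedly mask a comparable dense map both ways at your coverage, and see which design better recovers the hidden scores.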